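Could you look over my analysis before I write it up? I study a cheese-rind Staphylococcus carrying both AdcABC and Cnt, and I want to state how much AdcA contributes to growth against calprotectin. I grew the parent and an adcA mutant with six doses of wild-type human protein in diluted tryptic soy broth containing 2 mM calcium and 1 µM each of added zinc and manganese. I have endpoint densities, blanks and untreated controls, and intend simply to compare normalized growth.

Your protein has both metal sites intact, so your comparison answers your question. AdcA's role can be inflated when a zinc-only variant, or possibly excess manganese, leaves other metals free to hinder zinc uptake through Cnt. You used native protein with little added manganese, so go ahead. Subtract blanks, divide each strain's treated density by its untreated density to obtain R, and report 1 − R(mutant)/R(parent) at all six doses. Any reproducible shortfall is AdcA's contribution against calprotectin in that medium, and you need no variant series to say so.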